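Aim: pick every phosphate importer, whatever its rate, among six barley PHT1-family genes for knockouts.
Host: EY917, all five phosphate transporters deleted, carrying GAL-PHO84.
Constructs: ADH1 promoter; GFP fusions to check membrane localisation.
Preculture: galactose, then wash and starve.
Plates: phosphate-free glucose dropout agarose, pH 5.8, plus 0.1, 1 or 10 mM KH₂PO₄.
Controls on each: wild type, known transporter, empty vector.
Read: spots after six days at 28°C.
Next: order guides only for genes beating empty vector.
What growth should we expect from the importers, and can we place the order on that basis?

On glucose, GAL-PHO84 is repressed, so sustained growth should depend on the barley protein. Stored polyphosphate and leftover Pho84 could support a few divisions, but starvation reduces the reserves and the empty vector reveals what remains. Agarose limits contaminating phosphate, and pH 5.8 is reasonable for proton-coupled uptake. I would therefore trust a spot that clearly beats empty vector.

The reverse inference troubles me. Complementation works well for yeast's own transporters, which fold and traffic properly in their native host and carry enough phosphate to support division. The readout is really whether uptake is fast enough to build visible biomass. Here the proteins are foreign, and the aim explicitly includes slow importers. A barley protein could transport phosphate yet supply too little to lift growth above background, leaving it indistinguishable from a protein that transports nothing.

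Do the other features close that gap? Raising phosphate to 10 mM helps a transporter with low affinity, but does nothing for one already saturated and turning over slowly, and it may raise background growth. Six days helps slow growers only if they sustain division. GFP can show that a protein reaches the plasma membrane, but not that it is active there without its plant lipids and partners. The known transporter shows that the plates detect its level of activity, which says little about weaker ones.

So I expect efficient importers to grow, perhaps less well than wild type, low-affinity ones to appear mainly at higher phosphate, and slow or poorly expressed ones possibly to look just like empty vector. I cannot predict how many fall in that last group, but the ordering rule would discard them all. Radiolabelled phosphate uptake would be more sensitive, though a negative in yeast would still not exclude transport in barley. With only six candidates, all from a phosphate transporter family, extra guides cost little beside a missed gene.

Order guides for all six, and use the spots to decide which knockouts to make first, treating genes that fail to rescue as unresolved.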